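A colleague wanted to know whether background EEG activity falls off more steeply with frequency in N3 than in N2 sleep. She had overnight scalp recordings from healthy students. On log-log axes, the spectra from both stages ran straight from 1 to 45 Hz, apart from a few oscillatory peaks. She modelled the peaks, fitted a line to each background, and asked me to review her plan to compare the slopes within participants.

Spectra like these arise when rhythms such as spindles ride on a background whose power falls as a single power of frequency. One slope then describes the whole range.

Slopes become misleading when the background bends inside that range, as it commonly does in intracranial sleep recordings. A lower bend, or knee, leaves more of the range falling and so steepens the line. In those recordings, fitting the knee leaves nearly the same exponent in N2, N3 and REM, and knee frequency is the outcome to compare.

Her scalp spectra are straight in both stages, so there is no moving bend to mistake for a change in exponent. A knee parameter would have nothing to locate.

I told her to go ahead. She should keep the model log10 P(f) = b − χ·log10(f), with offset b and exponent χ, and use identical peak settings for both stages. She can then average χ over her chosen electrodes and report the paired N3 minus N2 difference with its confidence interval.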